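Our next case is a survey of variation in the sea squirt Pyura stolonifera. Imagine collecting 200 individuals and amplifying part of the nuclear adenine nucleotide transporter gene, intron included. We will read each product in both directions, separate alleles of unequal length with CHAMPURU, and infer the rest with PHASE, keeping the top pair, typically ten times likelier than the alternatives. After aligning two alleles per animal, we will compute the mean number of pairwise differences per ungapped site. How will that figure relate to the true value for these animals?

Let's start with what PHASE assumes. It was developed with human-like data in mind, where haplotypes recur and resemble one another. A sea squirt intron may be far more diverse, with many rare alleles, so even a pair favoured tenfold could be wrong.

But what does a wrong pair do to our number? At each site, the count of differing pairs depends only on how many of our 400 sequences carry each base. Swapping bases between an animal's two alleles leaves those counts untouched. Since we keep every animal's top pair, phasing errors cancel exactly over the shared ungapped sites.

Direct sequencing also relies on both alleles being readable. Length differences would break that, but CHAMPURU recovers those animals from the two reads. A primer mismatch could still hide an allele, although the usual primers sit in conserved exons. Dropout would have to be common and concentrated in divergent alleles to move the mean much, and nothing here suggests that.

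So we should get a figure close to the true nucleotide diversity of these animals at the ungapped sites, even if some of the individual haplotypes are reconstructed wrongly.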